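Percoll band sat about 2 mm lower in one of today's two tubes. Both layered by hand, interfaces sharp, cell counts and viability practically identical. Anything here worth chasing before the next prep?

No, a 2 mm difference is normal for hand-layered gradients. A small difference in layer or sample volume is enough to explain it, since 2 mm is only about 0.3 mL in a 15 mL tube or just over 1 mL in a 50 mL tube. Sharp interfaces with matching counts and viability tell you both gradients did their job.

Run the next prep the same way, and collect the band where you see it rather than at a fixed mark on the tube.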